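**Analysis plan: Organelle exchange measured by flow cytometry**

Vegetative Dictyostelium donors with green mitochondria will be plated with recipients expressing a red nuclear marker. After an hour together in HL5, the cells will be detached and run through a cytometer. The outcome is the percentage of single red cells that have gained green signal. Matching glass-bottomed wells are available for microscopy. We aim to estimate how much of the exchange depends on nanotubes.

**Choice of control.** Background will be measured in 50 µM cytochalasin D. The customary inhibitor, latrunculin B, increases Dictyostelium nanotubes about 25-fold at 10 µM, possibly with microtubule support, and tubes also form in 5 µM latrunculin A. Subtracting a latrunculin arm could therefore shrink our estimate or reverse its sign, and the cytometer would not reveal why.

1. We will run vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and both drugs together. With stocks of 20 mM cytochalasin D and 10 mM latrunculin B, all wells will be brought to 0.35% DMSO.
2. Treatment will span the 60-minute coculture at 22 °C. Drugs will stay on during imaging, because the latrunculin effect fades within about half an hour of washout.
3. Matching wells will be imaged live, since fixation breaks tubes. We will take z-stacks at 0.2–0.5 µm spacing over at least ten fields per arm in three independent experiments, aiming for 1,000 cells per arm.
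4. We will score thin connections lying at least partly above the glass, using brightfield or a freshly applied membrane stain. We will report 100 × tubes / total cells and 100 × connected cells / total cells. Zero tubes among N cells gives an approximate 95% upper bound of 300/N per 100 cells, assuming independence.
5. We will accept the control only if tubes are abundant with latrunculin alone and essentially absent from both cytochalasin arms. Untreated tubes are too rare to test suppression. If tubes persist, we will adjust dose or timing.
6. For each experiment, we will exclude doublets and subtract the percentage of green-positive recipients under cytochalasin D from that under vehicle.

**Interpretation.** Support for this control is narrow and concerns tube counts, with its effect on cargo still unverified. Cytochalasin can also impair engulfment and motility, so we will report cytochalasin-sensitive transfer and film cargo crossing tubes before naming the route.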